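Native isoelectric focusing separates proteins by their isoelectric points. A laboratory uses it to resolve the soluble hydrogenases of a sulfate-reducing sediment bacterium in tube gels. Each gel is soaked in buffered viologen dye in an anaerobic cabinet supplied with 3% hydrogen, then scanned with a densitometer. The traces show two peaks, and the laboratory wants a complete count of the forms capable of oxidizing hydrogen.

Begin with what makes a peak. Reduced dye accumulates roughly as

signal = enzyme amount × active fraction × turnover rate × time.

A form is counted only if this product exceeds the detection threshold. Turnover depends on hydrogen as substrate. The active fraction can depend on it too, because hydrogen helps reactivate oxidized [NiFe] enzymes.

At room temperature, dissolved H2 ≈ 0.8 mM × partial pressure in atmospheres. The cabinet therefore provides about 24 µM, and pure hydrogen about 800 µM. Since forms respond differently, the shortage need not shrink all peaks equally. An abundant form can fall below threshold while a scarcer one stays visible, however they were separated.

It follows that a complete count calls for high hydrogen. Seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and keep it under that gas, imaging until no new bands form. The supporting evidence covers only one enzyme, so check the effect with a cabinet-stained duplicate matched for load, dye and time. Use lower pressures for physiological questions.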